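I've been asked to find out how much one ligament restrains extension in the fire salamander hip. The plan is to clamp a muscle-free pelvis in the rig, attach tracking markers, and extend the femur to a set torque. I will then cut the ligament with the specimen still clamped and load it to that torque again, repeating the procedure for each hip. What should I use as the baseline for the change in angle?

The natural baseline is each hip's own intact range. Is there any reason to distrust it?

Cadaver limits do give trouble as a ceiling on living motion. A fire salamander's walking hip extension can read some 20° beyond the pooled limit of other individuals' dissected hips. That comparison crosses animals, measurement methods and separately registered pelvic frames, and which of these matters, if any, remains unsettled. If I were doing that, I would want the alignment independently redone before interpreting a gap.

My comparison crosses none of them. The hip stays in its clamp, the markers stay attached, and the torque is the same. Both readings share one reference frame, so a constant angular offset drops out when I subtract. I am also making no claim about how far a walking animal extends its leg.

I need neither walking footage nor a second registration. For each hip I will calculate extension after the cut minus extension before it, and report those paired differences as the effect of cutting the ligament.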